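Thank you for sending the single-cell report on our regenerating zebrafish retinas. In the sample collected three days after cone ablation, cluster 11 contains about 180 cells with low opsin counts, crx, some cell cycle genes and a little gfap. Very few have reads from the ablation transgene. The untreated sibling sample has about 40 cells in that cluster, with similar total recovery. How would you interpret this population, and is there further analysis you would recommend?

Cluster 11 most likely contains photoreceptor precursors, with the increase coming from Müller glia responding to the ablation. The combination of crx, cell cycle genes and low opsin fits cells around their last division, and the gfap could be left over from a glial origin. The 40 control cells are plausibly normal rod precursors or young photoreceptors from the ciliary margin. The roughly 4.5-fold rise is encouraging, but it rests on one sample per condition, and cone loss itself raises other cells' share somewhat.

I would first exclude doublets between glia and photoreceptors. Run scDblFinder on each sample, compare UMI counts with neighbouring clusters, and check whether crx, gfap and cycling genes occur in the same cells. Correct for ambient RNA with SoupX or CellBender too, as dying cones release opsin transcripts.

The other main possibility is injured cones that have turned down their mature genes. Scarce transgene reads don't exclude this, because a cone promoter would be turned down too, and dropout is common. Check that the reference includes the transgene's 3′ UTR and that you detect it well in untreated cones. High mitochondrial fractions and stress genes, with residual arr3a and gnat2, would favour damaged cones.

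Next, recluster these cells with the Müller glia, progenitors and photoreceptors, with and without cell cycle regression. Precursors should bridge progenitors expressing ascl1a and pcna and differentiating cells expressing otx5 and neurod1. Compare nr2e3 and nrl with thrb and early pde6c expression to assess rod versus cone fate. A shift towards cones after ablation would support replacement, although trajectory analysis alone cannot establish origin.

Before sequencing more, I would give EdU from days 2 to 3 and collect about six fish per group at days 3 and 7 to 10. Cells positive for both EdU and crx beside Müller glia, followed by EdU-positive cones, would support this interpretation. Proving glial origin would take inducible lineage tracing.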